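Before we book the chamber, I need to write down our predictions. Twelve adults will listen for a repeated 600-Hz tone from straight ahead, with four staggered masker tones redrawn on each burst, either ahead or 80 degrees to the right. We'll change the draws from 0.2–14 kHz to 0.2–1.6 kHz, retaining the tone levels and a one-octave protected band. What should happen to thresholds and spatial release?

The available width falls from about five octaves to two, so nearby energy rises by about 4 dB. But that sum ignores the fact that every random distractor will now be a fairly near neighbour of the target. Where the difficulty is deciding which sound is which, proximity can matter far more than power. Probably the target ceases to be heard as its own stream, though that explanation is unproven.

Our broadband listeners should mostly pick out the tone easily, and they have that advantage to lose. Predicting 4 dB would leave the staircases short of room and understate how much masking there is for separation to remove.

I'll predict a rise of roughly 20 dB, provisionally, since the supporting evidence is slim. Three octaves of sparse random tones can mask about as much as on-frequency ones, despite the gap around the signal, and our listeners should become more alike. Release may grow from a few decibels to tens, which is a particular finding for low-pass maskers and doesn't follow from strong masking alone.

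I'll allow that headroom and first measure quiet thresholds, plus a reference with matched tones within a third of an octave of the signal. Then I'll interleave the ranges and compute release against each one's own co-located threshold.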